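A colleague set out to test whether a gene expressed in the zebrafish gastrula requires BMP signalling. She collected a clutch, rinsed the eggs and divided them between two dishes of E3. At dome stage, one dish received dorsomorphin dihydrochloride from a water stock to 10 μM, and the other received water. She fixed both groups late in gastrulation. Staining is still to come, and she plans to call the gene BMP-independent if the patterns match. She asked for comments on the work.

Matching patterns would not support that conclusion, because the embryos were still inside their chorions during exposure. Under these conditions intact embryos are reported to dorsalize far less than dechorionated ones. An unchanged gene could simply mean that BMP was barely inhibited, and the water control cannot reveal that failure.

She should repeat the treatment on embryos dechorionated beforehand. Both groups should enter 0.5 mg/mL pronase when roughly 3 hours old, leave it as the earliest chorions crumple, and receive three E3 washes. They must then stay under liquid in dishes lined thinly with agarose. Her dose and timing can stand, as increasing the concentration first would invite off-target effects.

She also needs evidence that the inhibitor worked. Loss of ventral cyp26a1 at 85% epiboly would serve, backed by tail defects in day-old siblings. Dorsalization should be moderate.

This concern rests on a single group's report without numbers, and need not apply to the free base in DMSO. Dividing a clutch into intact and dechorionated halves, each given drug or water, would show how much it matters in her hands.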